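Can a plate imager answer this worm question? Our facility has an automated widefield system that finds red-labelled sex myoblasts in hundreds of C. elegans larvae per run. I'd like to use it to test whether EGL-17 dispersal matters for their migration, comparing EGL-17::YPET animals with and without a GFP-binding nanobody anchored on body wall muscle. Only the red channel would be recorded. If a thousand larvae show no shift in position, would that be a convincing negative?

No. Morphotrap in body wall muscle does not visibly capture EGL-17::YPET, and the myoblasts migrate normally even though dispersal is required. A thousand larvae would give you a precise measurement of an ineffective perturbation, and the red channel would never reveal the problem. The cause is unknown and could lie in the fusion.

A trap's phenotype becomes interpretable when you see ligand accumulate on the trap tissue, relative to no-trap animals, and measure its loss from the targets. For EGL-17, get there with its receptor, which needs no tag recognition:

1. Insert single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour. Combine it with endogenous egl-17::mNeonGreen and a myoblast marker you can distinguish from the red muscle membranes. Keep a matching line without the sink.

2. Raise the animals well fed at 20°C. Mount them in 0.1 mmol/l levamisole on 3-5% agarose and image within 1 h.

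3. Use a sensitive spinning disk for the ligand, because the endogenous signal is barely above background. Subtract gut autofluorescence as needed. You will see EGL-17 collected on muscle near the source cells.

4. Score both myoblasts after migration normally ends, when they should centre over the uterine cells and P6.p. Expect about half to be mispositioned, since depletion is partial.

5. Compare their ligand content with no-sink controls at the same stage and position. Even correctly placed cells contain less, so don't class them as unaffected.

6. To block dispersal, use egl-17::mNG::nlg-1TM, which tethers the endogenous ligand and disrupts migration in essentially all myoblasts. Tethering modifies the protein, so include an activity control. Express the tethered form in muscles touching the myoblasts of otherwise wild-type animals, where it disrupts migration as free ligand does.

Spend your plate imager time on positions in the sink, tether and control lines, and book the spinning disk for the ligand measurements.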